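How can a working inhibitor look inert? Some drug screens detect blocked bacterial protein secretion through a reporter gene that dims by feedback. The feedback probably needs a severe block, so a compound that cuts secretion by a third can leave the signal bright. Any readout that stays full on partial activity will lump unequal conditions together.

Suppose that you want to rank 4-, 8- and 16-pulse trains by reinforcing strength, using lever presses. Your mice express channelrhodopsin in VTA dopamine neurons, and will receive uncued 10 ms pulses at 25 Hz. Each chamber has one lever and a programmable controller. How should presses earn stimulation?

Ask whether the simplest rule, rewarding every press, would let a weak reward produce maximal output.

| Screen | Self-stimulation |
|---|---|
| Remaining secretion | Reinforcing strength |
| Fully bright reporter | Pressing near top speed, probably |
| Modest inhibitor missed | Shorter train judged equally good |

The screener can assay secretion directly, but you must make the behaviour more discriminating. Immediate re-arming can leave all three trains at similar rates, whereas a 1 s lockout from train offset can separate them.

Start there, and check it, because results vary between labs. Three seconds suppresses pressing in one mouse setup, while rats can tolerate 20 s. Lengthen the wait slightly if all trains stay near baseline, and shorten it if all approach extinction. Also pilot 5–10 presses per reward, watching for collapse. Those ratios can distinguish 50 from 20 Hz in rats, but that evidence doesn't cover train length.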